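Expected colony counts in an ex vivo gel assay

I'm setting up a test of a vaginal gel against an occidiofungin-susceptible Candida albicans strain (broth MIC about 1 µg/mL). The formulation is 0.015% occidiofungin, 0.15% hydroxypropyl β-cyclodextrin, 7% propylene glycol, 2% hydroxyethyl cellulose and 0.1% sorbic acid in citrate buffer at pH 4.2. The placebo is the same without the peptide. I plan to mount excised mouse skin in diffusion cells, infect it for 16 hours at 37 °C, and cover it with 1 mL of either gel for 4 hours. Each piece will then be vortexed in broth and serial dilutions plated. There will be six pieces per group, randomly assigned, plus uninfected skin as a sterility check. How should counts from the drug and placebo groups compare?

The gel contains 150 µg/mL occidiofungin, about 150 times the broth MIC, and 1 mL is a large reservoir for a small piece of skin. Occidiofungin is fungicidal, so four hours of direct contact should reduce viable counts.

Could the cyclodextrin hold enough drug to hide that effect? There is roughly 1 mM cyclodextrin to 0.12 mM peptide, so some binding is plausible. However, it would have to sequester more than 99% to bring free drug down to the MIC, requiring an association constant above roughly 100,000 per molar. Typical complexes are nearer 100 to 10,000 per molar, which would leave about 15 µg/mL or more free, and reversible binding replenishes drug as it is taken up. Hydroxyethyl cellulose and propylene glycol are uncharged and unlikely to inactivate it. Sorbic acid at pH 4.2 may restrain the yeast somewhat, but both gels contain it, so the comparison still isolates the peptide's contribution.

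Compare log-transformed CFU per piece across the six replicates in each group. Yeast established for 16 hours will be harder to kill than a broth culture, so some survivors would be unsurprising, and the MIC cannot give the exact reduction.

Expect substantial growth from the placebo pieces, no Candida from uninfected skin, and clearly lower counts from the drug group, plausibly by tenfold or more as a rough estimate.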